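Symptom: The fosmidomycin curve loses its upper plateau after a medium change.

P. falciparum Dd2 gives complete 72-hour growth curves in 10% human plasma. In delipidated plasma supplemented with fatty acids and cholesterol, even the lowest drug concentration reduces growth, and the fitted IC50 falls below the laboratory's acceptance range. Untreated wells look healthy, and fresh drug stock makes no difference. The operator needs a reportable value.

The usual response is to repeat the plate with unchanged limits, which wrongly assumes that equal growth means equal drug sensitivity. Once isoprenoid synthesis is inhibited, parasites draw on external prenols. Even 10% plasma supplies protective lipid, probably geranylgeraniol, so a roughly threefold lower IC50 is expected after delipidation.

Remedy: Recenter on one third of the whole-plasma IC50. Cover sixteenfold on either side in twofold steps, adjusting until both plateaus appear. Test whole and extracted portions from each donor together. Dialyze the extracted portion and supplement its medium with 30 µM palmitate, 30 µM oleate and 6 µM cholesterol. Report the geometric mean of IC50(whole)/IC50(delipidated). Evidence for the exact shift is limited, so establish local limits for each medium.

Verification: Adding 5 µM geranylgeraniol should raise the IC50. A prenol kinase knockout, tested at lower drug concentrations, should show no rescue and little delipidation shift. If it shifts as much as its parent, suspect residual solvent.

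Caution: Salvage can continue in both delipidated plasma and lipid-rich albumin cultures. Neither is a prenol-free reference.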